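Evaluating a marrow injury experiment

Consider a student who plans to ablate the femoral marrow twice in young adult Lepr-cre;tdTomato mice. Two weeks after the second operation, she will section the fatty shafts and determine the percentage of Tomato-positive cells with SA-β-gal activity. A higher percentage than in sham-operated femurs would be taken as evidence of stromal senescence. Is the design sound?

Counting all Tomato-positive cells together is customary, but it confuses descent with identity. Repeated ablation converts some stroma into adipocytes that remain red, and under these conditions adipocytes can carry most of the SA-β-gal signal. The percentage can therefore climb while stroma changes little. A sound design adds perilipin and LepR stains and compares each cell type with sham separately. The student should make that change, and claim stromal senescence only if perilipin-negative, LepR-positive cells show an increase supported by an arrest or DNA damage marker.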